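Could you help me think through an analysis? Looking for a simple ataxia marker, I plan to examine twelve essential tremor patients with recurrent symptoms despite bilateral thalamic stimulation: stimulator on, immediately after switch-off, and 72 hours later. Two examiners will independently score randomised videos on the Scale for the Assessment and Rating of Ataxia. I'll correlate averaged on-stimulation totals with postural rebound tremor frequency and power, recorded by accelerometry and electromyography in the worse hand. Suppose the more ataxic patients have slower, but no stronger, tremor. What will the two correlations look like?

Let's draw two plots, each with the on-stimulation ataxia total along the bottom, one against rebound frequency and the other against power. Now we imagine that they misled us, although both examiners agreed and the recordings were clean. Working backwards, what could both examiners have missed? They could have faithfully scored tremor as ataxia, because the nose-finger item measures tremor amplitude.

We can size that up. The item supplies at most four of the forty points, and differences between patients will probably be roughly one or two, with some spillover into other limb items. It would have to reorder patients substantially against the contributions of gait, stance and speech. We are also scoring with stimulation on and recording rebound with it off. Most tellingly, shared tremor severity would chiefly produce a positive correlation with power, yet our more ataxic patients have no stronger tremor. Recalculating without that item is an easy check, and it should change little.

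Could the sensor mislead us instead? At equal displacement, slower tremor produces less acceleration, so raw acceleration power can fall substantially with frequency. That matters if by strength we mean displacement, in which case we should convert the spectrum accordingly. It would not create the slowing, which electromyography checks independently.

So we expect a negative correlation between ataxia score and rebound frequency, and a roughly flat scatter against power, with a coefficient near zero. With twelve patients, the frequency coefficient needs to reach about −0.58 for two-sided significance at 0.05. Frequency is our candidate marker.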